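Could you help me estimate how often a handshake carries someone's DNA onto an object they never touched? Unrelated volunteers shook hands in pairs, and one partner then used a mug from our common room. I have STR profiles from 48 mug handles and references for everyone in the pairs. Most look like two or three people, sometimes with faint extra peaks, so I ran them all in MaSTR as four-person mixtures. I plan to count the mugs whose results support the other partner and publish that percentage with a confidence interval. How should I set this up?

Your percentage depends most on which likelihood ratio (LR) you count. Use MaSTR's Overall LR. Four contributors is probably too many for many of these handles, and with a surplus contributor you should expect the Simple LR to exceed 1 for people who are absent. You could end up reporting frequent transfer when none occurred.

1. Check the definitions in your version. Simple has been labelled "sub-source" and Overall "sub-sub-source", but Overall answers your question. With N unrelated unknowns, it equals (P₁ + … + P_N)/N, where each P is the product of locus LRs with the partner held in one position. Simple does not track positions, which probably lets someone match a different component at each locus.

2. Reassess each profile and run every plausible count. Do not just choose the smallest, because undercounting can exclude the faint donor you are looking for. A stable LR for the mug's user does not confirm the count.

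3. Analyse mixtures of known composition at their true count, one below and one above, saving both LRs for donors and non-donors. Expect overcounted non-donors to have Overall values below or around 1. That expectation rests on limited evidence from undiluted mixtures, so include some as weak as your swabs.

4. Compare many simulated non-contributors with each handle under each model. At most about one in 1,000 should reach an LR of 1,000. Investigate if they routinely exceed 1.

5. Duplicate the runs, looking for agreement within about an order of magnitude. Reamplify weak extracts where you can, because dropout can shift an LR by many orders.

6. Fix your detection threshold and replicate rule before counting. Report the fraction of mugs whose Overall LR passes, with a Wilson interval if the trials are independent, or an interval allowing for clustering if volunteers were reused. Show how that fraction changes across plausible counts, and call it detectable transfer.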